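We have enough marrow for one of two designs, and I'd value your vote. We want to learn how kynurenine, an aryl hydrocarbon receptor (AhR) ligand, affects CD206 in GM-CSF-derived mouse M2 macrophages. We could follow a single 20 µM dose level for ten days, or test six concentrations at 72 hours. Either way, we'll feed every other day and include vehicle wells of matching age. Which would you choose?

Drift in aging cultures would be most people's concern, but your age-matched controls account for it.

What separates the designs is how long the cells get to metabolize your additive. Where a downstream product carries the activity, brief experiments tend to miss the effect, and long ones tend to credit it to the starting material.

Your macrophages make quinolinate from kynurenine, and the CD206 response to kynurenine takes around nine or ten days. The short series could make it look inert, or push you toward unphysiological doses. The long one should reveal the effect but would tempt you to call it AhR signaling.

Take the ten days, and design them around quinolinate as the probable mediator. Use smaller wells to fit six conditions: vehicle, 20 µM kynurenine and 20 µM quinolinate, each with or without the kynurenine 3-monooxygenase inhibitor UPF648. Sample on days six and ten, saving cells and medium to confirm by mass spectrometry that the inhibitor cuts quinolinate production. If quinolinate acts first and bypasses a block that stops kynurenine, put your next marrow toward the proposed NMDA receptor/Foxo1/PPARγ route.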